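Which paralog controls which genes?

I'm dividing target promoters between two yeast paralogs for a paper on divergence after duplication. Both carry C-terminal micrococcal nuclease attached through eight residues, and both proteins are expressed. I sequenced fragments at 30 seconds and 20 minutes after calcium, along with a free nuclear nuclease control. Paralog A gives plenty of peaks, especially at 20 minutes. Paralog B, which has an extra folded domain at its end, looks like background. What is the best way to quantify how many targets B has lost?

A quick overlap count would say that B has lost everything and would probably credit A with too much. B's fusion may simply be unable to cut. With only eight linking residues, its extra domain could keep the nuclease off the DNA even while B is bound. Repair the comparison before counting losses.

1. Retag both paralogs with roughly 33 mostly hydrophilic residues ahead of the enzyme. Use eight vector residues followed by 3×FLAG and a few joining residues. You are not necessarily sacrificing detail, since short linkers do not reliably narrow cuts or expose direction.
2. Look at which terminus sits closest to DNA, and consider an N-terminal B fusion. Choosing the end is also your best route to comparing orientation.
3. Confirm expression and run old and new strains together. Insufficient reach is an unproven explanation based on little evidence, but restored cutting would show that B's blank track came from the construct.
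4. Define sites from the 30-second digests. Multiply end counts by genome size over mapped fragments and remove the equally normalized free-nuclease signal.
5. Demand enrichment at independently known sites relative to random regions. If B still fails, assess it by ChIP before declaring any loss.
6. Set aside A's late, poor-motif peaks pending independent validation. Put random positions through the same motif search and alignment, then compare DNA shape and the share within 250 bp of strong sites. Similar shape and excess clustering would fit incidental cutting near real sites, which your control can miss.
7. For orientation, average early ends per base in 100 bp windows around strand-aligned motifs with p < 0.001. Cutting on one flank is informative, whereas cutting on both does not prove unoriented binding.

Once both fusions work, classify promoters as A-only, B-only or shared from the early calls.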